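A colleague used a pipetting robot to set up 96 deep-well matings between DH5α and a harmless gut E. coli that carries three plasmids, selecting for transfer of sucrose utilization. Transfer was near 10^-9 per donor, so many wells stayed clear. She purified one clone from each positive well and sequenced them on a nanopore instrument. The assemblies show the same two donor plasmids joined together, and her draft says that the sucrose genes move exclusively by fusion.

Rerun the plate with the wells divided among three counterselectable recipients, such as DH5α, HB101 and a non-K-12 strain, each receiving the same four donor cultures. When transfer is this scarce, the recipient can govern which products turn up, even among recA-deficient laboratory strains. Separate wells provide independent events, and long reads establish structure, but every clone here passed through DH5α. A transposition product that appears mainly in another host could have been missed entirely.

Collect 20–30 clones per recipient, adding plates as needed, and score the sucrose genes and all replicons separately for each strain. The effect is thinly documented and other laboratories' experience varies, so this comparison is how she can learn whether it applies.

Next, transform each distinct product into a single plasmid-free background and mate it with both a standard recipient and the one it came from. If transfer climbs by orders of magnitude, forming the product was probably the slow step, with efficient conjugation afterward. For now, the draft can claim only that fusions were recovered in DH5α.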